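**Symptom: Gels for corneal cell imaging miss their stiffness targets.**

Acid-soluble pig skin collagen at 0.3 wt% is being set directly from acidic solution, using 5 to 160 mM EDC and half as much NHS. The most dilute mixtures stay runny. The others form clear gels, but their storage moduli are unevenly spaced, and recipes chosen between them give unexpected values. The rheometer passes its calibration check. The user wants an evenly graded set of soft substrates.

**Remedy:** Suspect the NHS proportion before adding more dose levels, which would leave an irregular response uncorrected. Lower NHS:EDC to a molar ratio of 0.1 and recast at 22, 50 and 100 mM EDC, with constant salt and no neutralizer. With tilapia collagen, this gives a smooth rise from around 150 to 1,500 Pa before a plateau, whereas a ratio of 0.5 spoils linearity and 10 mM EDC cannot sustain a gel. Transfer to pig collagen is unconfirmed, so measure all three, then verify one recipe interpolated between adjacent readings.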